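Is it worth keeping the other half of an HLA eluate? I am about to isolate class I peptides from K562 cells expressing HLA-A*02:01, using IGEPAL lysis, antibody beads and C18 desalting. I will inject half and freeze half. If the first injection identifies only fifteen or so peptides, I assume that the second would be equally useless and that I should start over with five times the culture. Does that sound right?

Keep it, because a C18 eluate that yields almost nothing can still contain hundreds of identifiable peptides. C18 lets detergent and polymers through, and they suppress peptide ionization and compete for fragmentation.

Hydrophilic interaction chromatography on polyhydroxyethyl aspartamide (PHEA) removes them and can rescue an existing eluate. It works with hydrophobic alleles like yours. With heavy contamination in cell-line samples, expect around three times the C18 count, though gains vary.

1. Pack 10 µl PHEA over glass fiber in a tip (350g, 1 minute).
2. Rinse with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water.
3. Equilibrate twice with binding solvent.
4. Dry your sample, dissolve it in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile and load.
5. Wash with 100 µl binding solvent.
6. Elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

Put the frozen half through this and run it before scaling up any culture.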